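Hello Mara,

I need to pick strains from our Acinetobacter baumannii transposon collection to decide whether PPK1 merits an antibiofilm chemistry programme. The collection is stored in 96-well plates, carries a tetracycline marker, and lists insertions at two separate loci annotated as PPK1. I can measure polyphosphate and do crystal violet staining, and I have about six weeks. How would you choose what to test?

Hello,

Two loci for one activity should shape your choice. Wherever an enzyme is duplicated, the copy that accounts for most of the product may differ from the copy that a phenotype depends on. If you picked the insertion with the least polyphosphate, you might select precisely the one with normal biofilm, and advise the chemists to stop for no good reason.

That split can occur in your organism. Disrupting PPK1B lowers polyphosphate but leaves biofilm, whereas disrupting PPK1A cuts biofilm without a clear polyphosphate drop. We don't know why, and not every lab's results agree, so test it yourself.

Search the genome by protein similarity first, including for PPK2, and verify which gene each insertion hits. Take mutants of every copy, with a second allele where available. Use translucent cells of matched passage, and run both assays on all of them. A biofilm defect that repeats in an independent allele counts even with normal polyphosphate. If no single mutant has one, withhold rejection until you've tested combined mutants.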